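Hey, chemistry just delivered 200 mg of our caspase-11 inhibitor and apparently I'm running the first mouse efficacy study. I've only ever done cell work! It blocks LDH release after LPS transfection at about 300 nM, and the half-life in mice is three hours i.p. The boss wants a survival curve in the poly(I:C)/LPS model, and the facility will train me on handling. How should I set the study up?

Start with a small exposure study and a pilot to find an LPS dose that kills without TLR4, then run the survival curve. Confirm first that your animal protocol covers the compound, model and endpoints.

Ask chemistry for a formulation, plasma protein binding and the PK data behind that half-life. Try 10 and 30 mg/kg i.p. in three mice each, checking tolerability and sampling at about 0.5, 3 and 8 hours. You want free concentrations several times the cell IC50, so check that 300 nM came from mouse cells.

Use C57BL/6J mice of one sex, aged 8 to 10 weeks and acclimatized for a week. Avoid 129 strains, which lack functional caspase-11. Give 10 mg/kg poly(I:C) i.p., followed seven hours later by ultrapure O111:B4 LPS i.p. in PBS. Pilot doses around 25 mg/kg LPS in wild types, Tlr4 knockouts and Casp11 knockouts, four mice each, since the threshold may vary by colony. Choose the lowest that reliably brings Tlr4 knockouts to endpoint while Casp11 knockouts keep an advantage. At lower doses, a TLR4 blocker could pass as a caspase-11 inhibitor. If no dose does both, survival can't isolate caspase-11. Aliquot one lot of each reagent for everything, because potency varies.

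For the main study, I'd compare vehicle with your best tolerated, adequately exposed dose in both wild types and Tlr4 knockouts, where protection should persist. Add Casp11 knockouts to show the protection full inhibition might give, possibly only 25% survival. Detecting that against zero takes 25 to 30 mice per group, so size a log-rank comparison from your pilot's survival times. Dose at 10 ml/kg, 30 minutes before LPS, then every six to eight hours through the first day, since one dose will largely be gone overnight. Four doses at 30 mg/kg use 3 mg per 25 g mouse, or 150 mg for fifty, before overage. Randomize within cages and have someone code the syringes.

Agree humane endpoints with the vet, provide floor-level food and gel, and check condition and temperature every two to four hours for 48 hours, then at least twice daily to day five, since Tlr4 knockouts succumb later. Book a partner for the nights now. Count endpoint euthanasia as an event and compare curves by log-rank test.

If exposure looks marginal, first test whether the compound lowers plasma IL-1β and IL-18 four hours after LPS.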